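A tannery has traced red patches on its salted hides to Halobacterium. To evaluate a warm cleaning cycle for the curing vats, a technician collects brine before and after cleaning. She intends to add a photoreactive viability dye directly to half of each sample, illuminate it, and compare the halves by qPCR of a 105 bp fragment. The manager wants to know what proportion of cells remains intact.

**1. What would her plan report if cleaning killed everything?**

It could report a tenth or more as intact. Propidium monoazide (PMA) works poorly in concentrated salt, the protein S-layer seems to restrict its entry, and short fragments often escape modification.

**2. What should she change?**

Adding water could burst survivors, so she should resuspend pelleted cells in 2 M NaCl with 25 mM KCl and 15% sucrose for support. Ten minutes in 5 mM EDTA then breaks up the S-layer, leaving spheres that still exclude dye if alive. Half receives 50 µM PMA, and both halves get 10 minutes of darkness and 40 minutes of blue light on ice. She must also amplify about 580 bp. Dead-cell suppression should exceed 10 cycles, whereas skipping EDTA leaves roughly 6 and a short fragment roughly 3.

**3. How does she obtain a trustworthy proportion?**

With ΔCt as dyed minus undyed Ct, she calculates 2^−(sample ΔCt − live ΔCt). Because support comes from a single strain, she first confirms that her isolate gives nearly zero alive and at least 10 heat-killed.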